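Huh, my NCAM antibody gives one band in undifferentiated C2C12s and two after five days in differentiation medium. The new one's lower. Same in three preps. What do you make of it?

That's most likely the normal NCAM isoform switch during myogenesis. Myoblasts mainly express the 140 kDa transmembrane form, while myotubes add a GPI-anchored form of about 120 to 125 kDa. Three matching preps make accidental degradation unlikely.

- Check the sizes and the epitope first, since only an antibody to the extracellular domain can see the GPI form.
- To confirm it, treat live myotubes with PI-PLC, which should release the lower band into the medium. Isoform-specific RT-PCR is a good alternative.
- If that's negative, try PNGase F. Bands that merge point to different glycosylation, while a cytoplasmic tail antibody seeing both would also raise the possibility of cleavage.

A time course at days 0, 1, 3 and 5 should show the lower band rising alongside myosin heavy chain.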